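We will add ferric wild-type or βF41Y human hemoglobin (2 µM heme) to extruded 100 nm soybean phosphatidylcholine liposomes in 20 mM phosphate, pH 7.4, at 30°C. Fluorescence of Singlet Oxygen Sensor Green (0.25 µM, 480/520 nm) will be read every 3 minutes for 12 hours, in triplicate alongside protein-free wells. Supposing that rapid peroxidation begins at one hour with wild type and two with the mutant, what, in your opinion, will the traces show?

Let's start with what this probe was built for: aqueous solutions in which an illuminated photosensitiser supplies plenty of singlet oxygen. Oxidising its anthracene unquenches its fluorescein. The method therefore relies on ample oxidant, few competing reactions and a fluorophore that survives. How well do our liposomes qualify?

Soybean phosphatidylcholine is rich in linoleate, so ferric heme can decompose traces of hydroperoxide and start a chain reaction. Recombining peroxyl radicals yield some singlet oxygen, but water quenches it within microseconds, and 0.25 µM probe captures very little. However, we also have abundant radicals and ferryl heme, which can plausibly oxidise the anthracene directly. That weakens any claim about singlet oxygen, but either route follows peroxidation, so the timing should hold.

Could those radicals bleach the fluorescein instead? To hide the onset, they would have to destroy it about as fast as it is unquenched. We start with a dim probe, so modest conversion gives a visible gain, and most radicals react within the bilayer with lipid that is in great excess. Bleaching is more likely to trim the peak or cause a late sag.

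We might also worry that the probe sensitises its own oxidation under illumination. But roughly 240 brief readings deliver little light, and the protein-free wells will reveal that drift. It is unlikely to rival an autocatalytic burst.

So we expect a low initial baseline, then a clear rise at about one hour for wild type and about two hours for βF41Y, each levelling off and perhaps declining later. Protein-free wells should stay low or creep upward. We should compare lag times after subtracting those wells, without treating plateau heights as singlet oxygen yields.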